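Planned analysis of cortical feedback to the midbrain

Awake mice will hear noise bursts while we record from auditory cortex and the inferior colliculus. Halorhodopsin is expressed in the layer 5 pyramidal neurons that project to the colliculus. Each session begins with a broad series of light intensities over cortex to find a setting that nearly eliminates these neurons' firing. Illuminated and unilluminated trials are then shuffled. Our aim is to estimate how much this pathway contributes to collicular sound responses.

Calibration will proceed across the planned range. We will select the lowest intensity at which suppression of the targeted neurons levels off, with routine controls for heating and rebound firing.

We considered whether this search could compromise the later trials. That concern applies when the silenced cells are inhibitory, since releasing recurrent excitation may leave awake cortex bursting and unresponsive even after the light ends. Reports are mixed and no threshold is known, so such experiments should use gentle titration and check light-off activity against an unexposed baseline. Here the opsin is in excitatory projection neurons. We are not switching off the cells that stabilize cortex, and stopping at the first detectable effect would leave much of the pathway active.

For each collicular unit, we will subtract each condition's own pre-sound rate from its evoked rate. The outcome is the illuminated response minus the unilluminated response. A mixed model with mouse as a grouping factor will give the mean change and its confidence interval, reported alongside the cortical suppression achieved.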